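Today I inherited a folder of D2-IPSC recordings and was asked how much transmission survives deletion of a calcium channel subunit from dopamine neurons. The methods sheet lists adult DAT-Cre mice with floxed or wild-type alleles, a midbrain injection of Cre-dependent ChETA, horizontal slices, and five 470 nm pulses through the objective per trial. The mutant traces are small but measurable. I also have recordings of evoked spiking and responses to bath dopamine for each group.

A small residual makes me ask whether anything besides dopamine neurons could be producing it. With electrical shocks, I would suspect norepinephrine axons, since they survive this kind of deletion and can provide something like half of the leftover D2 current. I would then need amplitudes in UK14,304 from both groups, along with an idazoxan reversal.

But these trials used light, and ChETA is a channelrhodopsin whose expression here depends on DAT-Cre. The norepinephrine axons have no opsin to respond with. I have no reason to request α2 pharmacology, and I can use the peaks as recorded.

I'll reduce each mouse to a single average, divide the mutant group mean by the wild-type group mean, and multiply by 100. Resampling mice will give me the interval. I'll also go through the spiking files and the capacitance-normalized dopamine responses, since failed excitation or less responsive cells would change my interpretation. My summary will give the percentage of light-evoked D2 current retained, without assuming that it equals the percentage of dopamine released.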